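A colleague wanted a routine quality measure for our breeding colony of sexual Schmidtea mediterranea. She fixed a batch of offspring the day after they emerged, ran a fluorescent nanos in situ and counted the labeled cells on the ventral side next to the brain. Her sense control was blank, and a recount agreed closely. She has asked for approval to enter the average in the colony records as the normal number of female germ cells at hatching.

Counting nanos-positive cells is customary, but here it overstates female germ cells roughly 2.5-fold. About three in five lack piwi-1 and are probably somatic, and because their nanos expression is real, a sense control cannot reveal them. She should costain for piwi-1, confirm that nearby neoblasts label well, and record only nuclei surrounded by both signals in single confocal sections. Switching to klf4l would miss nearly half the female germ cells. Male counts need no adjustment. Evidence for these proportions is limited, so her baseline should come from her own double-positive counts.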